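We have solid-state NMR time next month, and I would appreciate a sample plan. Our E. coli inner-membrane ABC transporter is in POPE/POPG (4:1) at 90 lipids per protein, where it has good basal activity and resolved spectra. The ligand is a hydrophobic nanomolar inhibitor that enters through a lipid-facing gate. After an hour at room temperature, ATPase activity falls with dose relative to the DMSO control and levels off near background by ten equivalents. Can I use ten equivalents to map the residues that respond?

An inhibitor that uses a lipid-facing gate must enter the bilayer before it can bind, so its effective dose can depend on the lipids. This causes trouble when a protein is kept in short, saturated lipids such as DMPC/DMPA for stability or sharp spectra. A modest excess may then do very little, possibly because it penetrates poorly, and a parallel titration in native-like lipids is needed.

Your POPE/POPG already approximates the protein's own membrane, and you have measured inhibition at a low dose in it. Go ahead with ten equivalents.

1. Reconstitute the labelled protein exactly as you did for the assay, keeping 90 lipids per protein. Split the batch in two so that the reference has the same history as the treated sample.

2. Add ten equivalents of inhibitor to one half and the same volume of DMSO to the other. Incubate both for one hour at room temperature.

3. Note the loading. The maximum membrane mole fraction is R/(R + L), where R and L are inhibitor and lipid molecules per protein. Yours is 10/(10 + 90), or 10%. Inhibition has already levelled off, so adding more would mainly increase the risk of disturbing the bilayer.

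4. Assay a small aliquot of each half to confirm that the labelled batch behaves like your earlier preparation.

5. Pellet the vesicles, pack the rotors, and record both spectra at the same temperature and spinning rate, with identical acquisition and processing settings.

6. Compare peak positions and intensities, and map the changes that exceed your measurement uncertainty. Remember that a residue can respond through a conformational change as well as through direct contact.

You do not need a second lipid mixture or a penetration experiment to answer this question.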